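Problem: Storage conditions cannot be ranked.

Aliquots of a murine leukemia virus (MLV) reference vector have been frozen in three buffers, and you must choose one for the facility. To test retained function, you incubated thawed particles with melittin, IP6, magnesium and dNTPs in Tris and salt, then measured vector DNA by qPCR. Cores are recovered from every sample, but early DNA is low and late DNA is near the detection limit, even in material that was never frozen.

This pattern can arise when the assay keeps cores intact but fails to support copying inside them. Besides IP6 and dNTPs, permeabilized MLV needs millimolar ribonucleotides. Without them, good and damaged samples alike make little long DNA, and a ranking mostly reflects noise.

Do not choose a buffer by core recovery instead. GTP, UTP and high IP6 all stabilize cores without bringing back full synthesis, so stability is no measure of function. Repair the assay first.

1. Supply neutralized ATP at a final 6.7 mM. This is the change that matters most. The same concentration of CTP also works.
2. For a double-strength mix, combine 13.4 mM ATP with 50 mM Tris (pH 7.4), 150 mM NaCl, 6.6 mM MgCl₂, 12.5 µg/mL melittin and 80 µM IP6. Include dATP at 104 µM, dCTP at 120 µM, dGTP at 92 µM and dTTP at 160 µM. Avoid untested magnesium increases, and remember that synthesis falls above a final 160 µM IP6.
3. Bring the samples into a common buffer at matched particle concentrations. Remove plasmid with DNase, then inactivate the nuclease.
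4. Add 8 µL of sample and 2 µL of water to 10 µL of mix, and keep it at 37 °C for 10 hours.
5. In parallel, use unfrozen material to omit ATP, IP6, melittin and dNTPs one at a time, and to test AZT triphosphate. Expect a marked drop in each case.
6. Clean up the DNA on columns, quantify early, intermediate and late targets, and check long DNA by endpoint PCR.
7. Rank the buffers by late copies relative to the unfrozen sample, using replicate aliquots.

The ribonucleotide requirement is known from a single MLV buffer system. If ATP does not improve your unfrozen control, check the particles and other reagents before choosing a storage condition.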